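Warm a fly to 29°C, switching on neurons through a "brain" driver, and it can sleep more, then less once cooled. I would have called that a rebound. But I read that the driver also reaches the nerve cord, whose neurons probably cause the second phase.

Another fly driver, VGAT-Gal4, is supposed to pick out GABA-releasing neurons, yet includes the larva's insulin-making cells. Knock down a gene with it, and a growth effect could belong to either. In both cases the tool covers more cells than its reputation says, and the famous ones get the credit.

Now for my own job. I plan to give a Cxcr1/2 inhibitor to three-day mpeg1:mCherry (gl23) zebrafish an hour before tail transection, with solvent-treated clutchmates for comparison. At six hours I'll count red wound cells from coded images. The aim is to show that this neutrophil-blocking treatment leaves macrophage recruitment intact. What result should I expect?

I too am trusting one genetic label to define a population, so I'll inherit the responses of whatever else it covers. For the cord neurons and insulin cells, substitute neutrophils, some of which gl23 labels. The inhibitor spares macrophages but holds back those red neutrophils. My count should therefore fall, and I'd wrongly call the drug unselective.

With mpx:GFP (i114) alongside, red neutrophils are about 14% of labelled cells at this wound. If true macrophages were 40%, I could lose up to a quarter of my red count without losing one macrophage. I can't just subtract that, since the share depends on treatment and lines. I'll cross to i114, take two-colour stacks and record the double-positive fraction in each group. Cells with both colours throughout their cytoplasm will join the neutrophil tally, and my macrophage comparison will use the red-only cells.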